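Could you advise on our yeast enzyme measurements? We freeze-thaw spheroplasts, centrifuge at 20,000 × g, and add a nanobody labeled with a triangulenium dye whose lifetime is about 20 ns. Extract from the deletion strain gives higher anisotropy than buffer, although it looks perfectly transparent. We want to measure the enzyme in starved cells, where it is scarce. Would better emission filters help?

Try a nuclease before buying filters. Transparent extract still holds soluble RNA and DNA, which may slow the free probe through viscosity or dye binding and so imitate your enzyme.

Incubate EDTA-free lysate with Benzonase and 5 mM MgCl2, starting with 90 minutes at 37 °C, then spin. Compare deletion extract incubated with and without nuclease against buffer, since the benefit in yeast needs checking. Increase digestion until the reading stops falling, and confirm by immunoblot that wild-type samples retain intact, soluble enzyme. Only then investigate optics or set a detection limit.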